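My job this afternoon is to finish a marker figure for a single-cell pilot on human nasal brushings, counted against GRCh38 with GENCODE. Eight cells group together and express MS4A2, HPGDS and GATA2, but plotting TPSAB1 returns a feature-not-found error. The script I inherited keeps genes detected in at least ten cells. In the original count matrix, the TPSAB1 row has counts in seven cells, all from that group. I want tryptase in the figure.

A marker can hide under an unrelated symbol when a species is imperfectly annotated, as horse tryptase seems to under RET. That would call for checking the proteins behind the cluster's unexpected top genes. Here, though, the original matrix already has TPSAB1 under its own name, with counts in the right cells. Seven cells simply fall short of a ten-cell cutoff, so filtering explains the error. I'll rebuild the object with `min.cells = 3`, normalise again and plot TPSAB1 as usual, noting how few cells there are.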